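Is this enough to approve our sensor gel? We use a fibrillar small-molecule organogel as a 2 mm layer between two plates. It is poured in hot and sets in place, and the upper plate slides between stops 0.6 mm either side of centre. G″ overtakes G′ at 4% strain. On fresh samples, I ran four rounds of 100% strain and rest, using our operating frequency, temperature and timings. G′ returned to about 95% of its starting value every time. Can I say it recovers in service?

Your stops limit the shear strain to 0.6 mm divided by 2 mm, or 30%. You tested at more than three times that, so yes, you can.

Recovery at 100% becomes misleading when a fibrillar gel will meet much larger deformations, as it does when rubbed into a thin film. A gel can flow at moderate strain, probably with much of its network still available to reconnect, and yet barely heal after several hundred percent. For such uses, testing should continue to about 700%.

Your layer never gets there. Its travel is restricted, and because it sets between the plates, filling does not shear a formed network either. A result at 700% would not change this decision.

Go ahead with the usual calculation, 100 × recovered G′ / initial G′, taking both moduli at the same small strain in the linear range. Since you compared every round with the starting value, accumulating damage would have shown up. Report about 95% recovery over four cycles at 100% strain, and give the durations, frequency, temperature and 30% service limit alongside it.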